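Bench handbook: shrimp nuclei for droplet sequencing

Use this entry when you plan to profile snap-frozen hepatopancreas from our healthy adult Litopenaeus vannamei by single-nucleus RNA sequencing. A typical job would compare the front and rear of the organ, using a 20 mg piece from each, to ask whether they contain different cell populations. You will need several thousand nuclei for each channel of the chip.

1. Leave out the Tween-20 used for other tissues. Without detergent, this organ gives smooth, round nuclei, whereas bench experience with it is of nuclei too degraded to load. The preparations were not matched, so enzymes, handling or sample quality could account for the difference.

2. Mix and chill the buffers first, so that thawed tissue never waits. The stock is 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Add 20 µL of 2% BSA and 1.86 mL of nuclease-free water to 2 mL of stock for mincing. For the wash, dilute stock twofold in nuclease-free water and include 40 U/mL RNase inhibitor to protect the RNA.

3. Tip the piece off dry ice into 1 mL of mincing buffer on ice. Cold and speed limit the activity of digestive enzymes.

4. Release the nuclei with one minute of fine cutting with spring scissors, 30 seconds of P1000 pipetting and 30 seconds of P200 pipetting. These times work, although they may not be optimal.

5. Strain at 40 µm and again at 20 µm to remove clumps. Recover stragglers by rinsing the well and strainers with 1 mL of mincing buffer.

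6. Add 3 mL of wash and collect the nuclei at 500 g for five minutes at 4°C. Resuspend in wash at 20 µL per milligram, which is 400 µL for a 20 mg piece.

7. Confirm smooth, unbroken outlines with trypan blue. Moderate debris is normal and need not clog the chip.

8. Keep a second piece frozen, because a convincing suspension can still give a failed library. A usable one may show only a few hundred genes per nucleus.

9. For irreplaceable material, do a trial before step 3. Halve spare tissue from two or three shrimp and vary only the presence of 0.03% Tween-20. Stay detergent-free unless Tween-20 at least matches the intact nuclei per milligram, and release the valuable samples only after RNA quality and a small sequencing run pass.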